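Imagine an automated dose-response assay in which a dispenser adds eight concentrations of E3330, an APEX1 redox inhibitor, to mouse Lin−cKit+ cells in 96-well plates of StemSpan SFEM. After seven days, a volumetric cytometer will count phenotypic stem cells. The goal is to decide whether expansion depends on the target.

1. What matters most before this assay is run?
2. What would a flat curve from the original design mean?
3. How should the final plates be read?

1. Replace the SFEM with polyvinyl alcohol (PVA) medium. There, 5 µM E3330 lowers the week's phenotypic stem cell yield by about half.

2. It would not show that the target is dispensable. E3330 causes no detectable defect in SFEM even when the dose is raised, so adding concentrations cannot substitute for retesting in PVA.

3. Divide the absolute stem cell count at each dose by the same donor's vehicle count. Judge the target from the PVA curve, using doses with minimal toxicity, and confirm the loss with APX2009.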